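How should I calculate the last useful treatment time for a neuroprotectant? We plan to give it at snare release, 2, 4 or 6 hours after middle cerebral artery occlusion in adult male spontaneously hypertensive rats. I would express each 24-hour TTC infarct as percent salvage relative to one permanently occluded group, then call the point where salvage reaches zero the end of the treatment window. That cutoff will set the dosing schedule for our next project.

Calculate salvage against a separate vehicle group for each release time. Your proposed curve would mix the drug's effect with that of reopening.

In this model, release at 2 to 4 hours gives roughly the permanent volume, but release at 6 hours gives about 1.5 times as much. Suppose your drug cuts infarcts by 20 percent at every time. At 6 hours, treated rats would have 0.8 × 1.5 = 1.2 times the permanent volume. You would report negative salvage and close the window while the drug was still working.

1. Check the late increase yourself, since it is not consistent across labs. Randomize rats to 6-hour release or permanent occlusion with sham release. If there is no increase despite confirmed reflow, stop allowing for it. Pilot any other release time beyond 4 hours too.
2. In the main experiment, randomize to drug or vehicle at each time, and keep a permanent group.
3. Allow about 16 × (SD / difference)² + 1 rats per group, plus exclusions, for 80 percent power at a two-sided 5 percent level. At 6 hours, start with an SD of 40 to 45 mm³ and update it from the pilot.
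4. Standardize anesthesia and feeding, take glucose before release, and see that the artery refills.
5. Stain all brains 24 hours after occlusion onset. Working blind, add up (contralateral area − surviving ipsilateral area) × slice thickness. Report swelling separately, and do not expect the correction to cancel the late increase.
6. At each time, compute salvage as 100 × (1 − drug mean / matched vehicle mean), with a confidence interval.
7. Before saying that late reopening destroys additional tissue, assess a cohort at 7 days or later.

Set your dosing cutoff at the latest tested time that still shows a convincing, worthwhile benefit over its own vehicle group.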